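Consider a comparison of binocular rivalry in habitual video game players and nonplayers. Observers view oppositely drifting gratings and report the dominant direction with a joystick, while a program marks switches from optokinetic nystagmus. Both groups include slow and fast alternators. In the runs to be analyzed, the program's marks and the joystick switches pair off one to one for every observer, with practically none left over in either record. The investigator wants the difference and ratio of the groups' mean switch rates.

A hasty report might call the group difference an underestimate merely because it came from eye movements, or enlarge it with a correction borrowed from another laboratory. Either would be a mistake for these data.

Underestimation arises when a detector miscounts. If it finds a fraction h of true switches and adds f false ones per minute, a true rate T is measured as hT + f. Slow alternators can then be overcounted and fast ones undercounted. Misses shrink the difference between groups, and false detections pull their ratio toward one. A high correlation with reports does not exclude either error.

Pairing of individual events does address them. With practically no unmatched joystick switches, h is essentially one. With practically no unmatched program marks, f is essentially zero. This holds for slow and fast observers in both groups, in the very runs being compared. The standard analysis therefore applies.

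1. Count each observer's transitions between different exclusive percepts. A mixed interval followed by a return to the same percept is not a switch.
2. Divide by usable viewing time in minutes, applying the same exclusion rules to both groups.
3. Combine runs so that each observer contributes one rate, and plot these rates by group.
4. Calculate the group means, M1 and M2. The difference is M2 − M1, and the ratio is M2/M1.
5. Resample observers with replacement within each group, recalculate both quantities several thousand times, and take the 2.5th and 97.5th percentiles as 95% confidence limits.
6. Report the estimates without adjustment, and describe the event agreement in the methods.

The conclusion applies to this program under these recording conditions. A later experiment using passive viewing or another tracker could have different errors, but the present rates can be read at face value.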